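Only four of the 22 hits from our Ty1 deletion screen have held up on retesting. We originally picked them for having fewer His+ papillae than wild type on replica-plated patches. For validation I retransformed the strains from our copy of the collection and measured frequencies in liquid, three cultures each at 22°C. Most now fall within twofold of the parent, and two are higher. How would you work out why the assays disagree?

My best bet is that most of the 18 were false positives on patches. Papilla counts depend on how many cells grew and transferred, so thin patches and slow or cold-sensitive strains look defective, whereas the liquid assay corrects for viable cells. Picking the lowest scorers in a noisy screen also selects for bad luck, so four of 22 is not alarming.

The next possibility is that the liquid assay is missing real effects. With three cultures, a jackpot can hide a twofold or threefold decrease, and could explain your two high strains. Check harvest densities too. His+ frequency can fall severalfold as cultures enter stationary phase, so a saturated parent could make a defective mutant that was still growing look normal or high. After that, I would suspect the isolates. The original transformant may have had a damaged reporter or secondary mutation, or the new one may carry a suppressor or come from a mixed well. Finally, some deletions may really behave differently on agar.

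To separate these, take about six failed hits, including both high ones, plus a confirmed hit, the parent and an spt3 control. Run the original isolates, if you have them, beside the new transformants in both formats, matching medium and using one 22°C incubator. For liquid, grow eight to twelve cultures from about 5,000 cells/mL, harvest each strain as it reaches the same mid-exponential density, such as 10⁷ cells/mL, plate immediately and compare medians. If events are scarce, use larger cultures rather than growing longer. For patches, spot equal cell numbers in two sets. Replica plate one, and resuspend the other to count His+ and viable cells, scoring plasmid retention too.

If papillae are scarce but the frequency per plasmid-bearing cell is normal, you were scoring growth or plasmid loss. If everything now looks normal, the original call was noise, while a decrease in the larger liquid test means validation was underpowered or harvested too late. If the phenotype follows the isolate, check both deletions by PCR and replace the original's reporter. If the corrected frequency is low only on agar, you have a condition-dependent effect.

Remake any ambiguous strains you care about in a fresh parent. Meanwhile, go ahead with complementing your four confirmed hits.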